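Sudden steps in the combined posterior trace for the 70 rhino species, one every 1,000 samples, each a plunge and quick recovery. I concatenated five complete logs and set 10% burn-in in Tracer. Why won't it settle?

It probably has settled. Each plunge is the start of another run with its burn-in still attached, because Tracer's 10% only trims the beginning of the concatenated file.

1. Load the five original logs separately and choose a burn-in that clears each initial climb.
2. Check that they level off at similar values. Small offsets are normal if they use different age replicates.
3. Select Tracer's combined trace, or merge them with PyRate's -combLog, using -b 100 to drop the first 100 samples from each, or more if needed.

The plunges should vanish. Recalculate your means, intervals and ESS (aim for over 200), since the old ones included four untrimmed starts.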